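A hasty analyst, finding little of a modified uridine in digested transfer RNA, would conclude that the RNA contained little. Yet some emerges as a heavier product, probably formed during enzymatic cleavage. Even a spiked nucleoside standard can be recovered well, because it never undergoes that cleavage.

The general point is that processing can divert a compound into related forms, and that a control which skips the responsible step cannot reveal the diversion.

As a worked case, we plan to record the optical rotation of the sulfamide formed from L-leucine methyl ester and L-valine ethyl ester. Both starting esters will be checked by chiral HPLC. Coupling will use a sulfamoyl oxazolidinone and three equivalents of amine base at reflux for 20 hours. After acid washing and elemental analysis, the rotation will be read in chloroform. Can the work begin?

A severe step lies between the purity check and the measurement, so forms created there go uncounted. The reflux stands where the digestion stood, and the certified esters give the same false comfort as the spike. Any inversion would make the reported rotation that of a mixture. Because stereoisomers share a formula, elemental analysis would approve it.

The plan needs amending. Heating these reagents with excess base can give diastereomers in the aspartate and glutamate series, probably through reversible loss of α-protons. That evidence is narrow, so for leucine and valine the extent must be measured. Inspect the crude carbon spectrum for close pairs, which could represent much of the material. Preferably, prepare the sulfamoyl chloride with 3.3 equivalents of sulfuryl chloride, heating for 24 hours without base. Add triethylamine to the ice-cooled partners and allow 30 minutes at room temperature. Before reading the rotation, confirm that your HPLC separates a reference made from D-valine ester, and measure the product's ratio.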